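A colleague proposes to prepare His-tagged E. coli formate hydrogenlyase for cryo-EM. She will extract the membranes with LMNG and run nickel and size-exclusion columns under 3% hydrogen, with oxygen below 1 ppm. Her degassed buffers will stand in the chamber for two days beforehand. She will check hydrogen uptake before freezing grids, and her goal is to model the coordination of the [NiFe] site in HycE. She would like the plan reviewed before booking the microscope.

Maps of this enzyme come from whichever assemblies survive purification, and under hydrogen those are highly active complexes with essentially no FdhF. That defeats a project on FdhF contacts, which calls for purification in air. Her target, however, is the [NiFe] site in HycE, and she does not need FdhF to model it. Working in air would impair that very site, lower hydrogen uptake roughly 20-fold and cost her more of the membrane arm. Her chamber conditions and activity check suit the question, so she should proceed as written.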